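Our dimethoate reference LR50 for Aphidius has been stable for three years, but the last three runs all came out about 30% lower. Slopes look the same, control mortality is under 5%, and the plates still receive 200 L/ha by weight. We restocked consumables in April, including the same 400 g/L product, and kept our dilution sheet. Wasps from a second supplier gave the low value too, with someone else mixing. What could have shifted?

My best bet is the new bottle of dimethoate, or how its amount is calculated. Even a sealed, in-date product can differ from its label, and your dilution sheet would carry that error into every dose. A lower LR50 with the same slope suggests about 1.4 times the effective dose, and weighing the deposit only checks the liquid delivered. The second supplier and mixer largely clear the wasps and operator.

Have the new bottle assayed in triplicate, along with any of the old one. That gap is well beyond normal tolerance for a 400 g/L product, so strength may not explain it all. Check the label and certificate for content, density and formulation code. Changed solvents or surfactants can increase availability on glass at the same strength. Also check whether the sheet carries a correction for the old batch. Confusing grams with millilitres would explain only part of it, and gradual decay of the old bottle fits poorly with three stable years.

Next I'd suspect the other April supplies. Different tips or dilution vessels could alter the concentration, while new plates, detergent or finer ventilation mesh could increase exposure. Weigh water through each dilution step and check cage airflow.

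Then run old and new bottles side by side with one wasp batch, borrowing a different lot if necessary, and have both top spray solutions assayed. If the shift follows the bottle, correct for measured content or replace it. If both read low with correct concentrations, swap the plates and cage materials back. Reset your reference range only once the cause is documented, and assay future bottles before use.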